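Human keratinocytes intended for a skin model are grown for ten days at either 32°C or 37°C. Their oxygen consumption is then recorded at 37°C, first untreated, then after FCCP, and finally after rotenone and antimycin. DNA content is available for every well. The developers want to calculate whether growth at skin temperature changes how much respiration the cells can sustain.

Each reading sums mitochondrial respiration and background, and scales with cell number. Taking the rotenone/antimycin rate as background gives:

Basal B = (initial rate − background) / DNA

Maximal M = (peak FCCP rate − background) / DNA

Culture temperature, c, influences what machinery cells build. Assay temperature, a, influences how it runs. The observed maximum is therefore M(c, a), and the effect of adaptation is:

D(a) = M(32, a) − M(37, a)

The existing data supply only D(37). A zero there implies a zero D(32) only if warming changes both groups' maxima equally. That assumption can fail: cool-adapted mouse adipocytes can lose their lead in M at 37°C while retaining their lead in B. Reserve, M − B, then looks spent despite added capacity.

It follows that both cultures must be measured at both temperatures. Equilibrate for about 90 minutes without CO2 at the assay temperature, titrate FCCP in each condition, and test the interaction, D(32) − D(37). A positive interaction with D(37) near zero indicates masking.

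The adipocyte evidence comes from a single laboratory, so this test must decide whether keratinocytes behave similarly.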